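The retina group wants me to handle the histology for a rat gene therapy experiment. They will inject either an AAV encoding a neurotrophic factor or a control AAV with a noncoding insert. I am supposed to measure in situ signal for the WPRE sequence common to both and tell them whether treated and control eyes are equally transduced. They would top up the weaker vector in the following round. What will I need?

Above all, I'll need a few extra eyes for vector DNA. A shared probe doesn't guarantee comparable staining. In rat midbrain, null self-complementary AAV5-CBh gives fainter WPRE signal than the α-synuclein version even at half again the dose. That may not carry over to retina or to this pair, so I'll find out directly.

I'll equalize titers using droplet digital PCR and verify them across replicate dilutions. Next I'll map whether signal reaches the intended retinal area. A feeble stock might still cover it, so I'll compare staining with retinal vector DNA in titer-matched pilot eyes, ahead of any degeneration.

What makes the midbrain null so faint? There are only hypotheses. Its constitutive transport element or noncoding insert could reduce RNA levels, or the stock could have low potency. Staining alone can't distinguish them.

Nobody tops up until the pilot is read. Similar DNA and staining will let me use density for this pair at that age after injection. Less control DNA will send me back to the lot and injection technique. Equal DNA with fainter staining will mean the dose stays and density goes.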